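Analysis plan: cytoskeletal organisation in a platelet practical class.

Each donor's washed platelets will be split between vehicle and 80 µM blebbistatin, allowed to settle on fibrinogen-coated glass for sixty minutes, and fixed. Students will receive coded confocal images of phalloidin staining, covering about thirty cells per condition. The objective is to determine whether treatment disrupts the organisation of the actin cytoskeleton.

Most analysts would begin by scoring cell morphology, and that is appropriate here. Such scoring misses mild myosin inhibition, when residual activity preserves the architecture and super-resolution is needed to reveal looser packing. At 80 µM, inhibition is close to complete, well beyond the range where shape is preserved.

Students will therefore measure fibre alignment, circularity and actin nodule counts in the confocal images. They will average within each donor and condition, then test the paired differences. Disordered fibres, irregular outlines and more nodules will indicate disruption. Spread area will be descriptive only.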